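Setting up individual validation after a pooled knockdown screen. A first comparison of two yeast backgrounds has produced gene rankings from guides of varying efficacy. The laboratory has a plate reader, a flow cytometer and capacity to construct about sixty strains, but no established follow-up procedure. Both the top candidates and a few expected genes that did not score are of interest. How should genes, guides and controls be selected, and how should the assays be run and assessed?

Use flow cytometry competition assays, with thirty identical constructs in each background. A good allocation is twelve genes with two guides each, three non-targeting guides, and three guides that gave similar, moderate defects in both backgrounds. Choose about nine candidates, covering both directions of effect and supported by several guides, plus three expected genes that did not score.

For candidates, take guides near the strength where the backgrounds separated most, preferably at different target sites. For the missing genes, inspect the counts first. If most guides dropped out in both backgrounds, compare the weakest separately and retest with those, since a ranking averaged across strengths can hide a difference confined to them. Complete dropout calls for weaker guides, while no depletion calls for new or stronger ones.

Mix each strain equally with a fluorescent non-targeting reference of its own background, which requires two extra strains. Use the screen's medium and induction conditions, and count at least 20,000 cells at roughly 0, 5, 10 and 15 generations, diluting to maintain exponential growth. Run three independent transformants on separate days, including uninduced cultures. Plate reader curves are better for severe defects or clumping strains.

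Calculate fitness as the slope of the log ratio against generations, subtract the non-targeting value, and test the guide-by-background interaction with multiple-testing correction. Count a gene as validated when both guides show the predicted difference beyond control variation. Check key hits and persistent negatives by RT-qPCR, since unequal or failed knockdown can explain either.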